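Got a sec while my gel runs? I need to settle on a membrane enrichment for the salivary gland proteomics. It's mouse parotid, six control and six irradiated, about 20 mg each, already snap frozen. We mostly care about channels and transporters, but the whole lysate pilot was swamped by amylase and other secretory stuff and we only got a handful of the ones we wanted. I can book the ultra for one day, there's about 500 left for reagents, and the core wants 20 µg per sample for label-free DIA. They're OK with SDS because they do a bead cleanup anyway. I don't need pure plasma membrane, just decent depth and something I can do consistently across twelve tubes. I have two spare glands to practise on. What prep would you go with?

I'd use carbonate-washed total membranes, which cheaply removes most secretory protein.

Homogenise each gland in 1 ml of cold buffered sucrose with protease inhibitors and clear at 1,000 g for 10 minutes. Pellet at 100,000 g for 45 minutes, resuspend thoroughly in 0.1 M sodium carbonate for 30 minutes on ice, and spin for another hour. Rinse, dissolve in 50 µl of buffered 2% SDS at 37 °C, and measure by BCA. Avoid boiling, which aggregates transporters.

Use the spares to check yield, AQP5 or NKCC1 enrichment and amylase loss, borrowing a short slot beforehand if possible. Aim for 40 µg, as irradiated glands may give less. If yield is tight, homogenise directly in carbonate, clear and pellet once. Balance both groups across runs if twelve tubes won't fit.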